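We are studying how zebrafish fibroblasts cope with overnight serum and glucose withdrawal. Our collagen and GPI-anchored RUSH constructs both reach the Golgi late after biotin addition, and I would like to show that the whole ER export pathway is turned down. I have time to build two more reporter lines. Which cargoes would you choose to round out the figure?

Spend both lines on different mechanisms, since impaired biotin release would delay any further RUSH construct too. Make one a self-aggregating mutant FKBP cargo, released with 50 µM SLF ligand, and time its Golgi arrival. For the other, SNAP-tag native ERGIC-53 and measure how quickly new peripheral puncta brighten, a trigger-free export proxy.

Compare every assay with fed controls after 2 and 24 hours of withdrawal. Such readouts can normalize during extended starvation while RUSH still lags, although fish cells need their own test. Claim pathway-wide slowing only if all three show it.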